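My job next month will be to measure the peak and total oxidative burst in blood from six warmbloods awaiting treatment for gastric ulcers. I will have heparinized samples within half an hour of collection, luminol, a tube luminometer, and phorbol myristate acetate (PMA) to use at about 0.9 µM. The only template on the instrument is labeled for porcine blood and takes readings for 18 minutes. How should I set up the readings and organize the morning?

The detail that stands out is a porcine template being used for horses. Eighteen minutes suits a peak reported at 10–15 minutes, but blood from patients like mine peaks at around 50–60 in this assay. I would stop on the way up and underestimate both quantities I have been asked for. The reason for the lag is uncertain, but I do not need it to plan the morning.

A workable mixture is 90 µl of 10⁻⁴ M luminol and 10 µl of blood, started with 10 µl of 10⁻⁵ M PMA. Each horse also needs a tube started with buffer. That makes twelve tubes, so I will stagger the starts by 20 seconds and read each one every 5 minutes, returning it to the dark at 37.5 °C.

Because these are my first samples, I should allow time to see them all decline. Otherwise I would have to ask for more blood. I will reserve two hours, record for at least 90 minutes, and stop only when the slowest curve is clearly falling.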